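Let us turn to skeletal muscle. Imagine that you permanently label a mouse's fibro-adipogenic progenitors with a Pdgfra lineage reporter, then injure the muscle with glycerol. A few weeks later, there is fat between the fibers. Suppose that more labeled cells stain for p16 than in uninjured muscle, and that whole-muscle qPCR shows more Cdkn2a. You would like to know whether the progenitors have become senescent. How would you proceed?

Most people would first plot the p16-positive share of labeled cells and offer the qPCR as confirmation. But in any tissue, a lineage label tells you where a cell came from, and bulk qPCR cannot tell you which cells made a transcript. These progenitors can become adipocytes, and the label goes with them.

In mouse marrow made fatty by repeated mechanical injury, p16 signal can sit mainly in adipocytes that carry their precursors' reporter. Whether your muscle behaves that way is an open question, so treat it as a risk and check. The extra staining is cheap.

Stain injured and control sections for p16, perilipin and a marker of current progenitor identity. In marrow that would be LepR, and here you would use PDGFRα protein. Count the fat cells in one column and the perilipin-negative, PDGFRα-positive cells in another. Now ask whether the increase survives when you drop the first column.

If it does not, describe it as adipocyte-associated. If both columns contribute, report both. Call the progenitors senescent only when their own fraction rises and a marker of arrest or DNA damage agrees.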